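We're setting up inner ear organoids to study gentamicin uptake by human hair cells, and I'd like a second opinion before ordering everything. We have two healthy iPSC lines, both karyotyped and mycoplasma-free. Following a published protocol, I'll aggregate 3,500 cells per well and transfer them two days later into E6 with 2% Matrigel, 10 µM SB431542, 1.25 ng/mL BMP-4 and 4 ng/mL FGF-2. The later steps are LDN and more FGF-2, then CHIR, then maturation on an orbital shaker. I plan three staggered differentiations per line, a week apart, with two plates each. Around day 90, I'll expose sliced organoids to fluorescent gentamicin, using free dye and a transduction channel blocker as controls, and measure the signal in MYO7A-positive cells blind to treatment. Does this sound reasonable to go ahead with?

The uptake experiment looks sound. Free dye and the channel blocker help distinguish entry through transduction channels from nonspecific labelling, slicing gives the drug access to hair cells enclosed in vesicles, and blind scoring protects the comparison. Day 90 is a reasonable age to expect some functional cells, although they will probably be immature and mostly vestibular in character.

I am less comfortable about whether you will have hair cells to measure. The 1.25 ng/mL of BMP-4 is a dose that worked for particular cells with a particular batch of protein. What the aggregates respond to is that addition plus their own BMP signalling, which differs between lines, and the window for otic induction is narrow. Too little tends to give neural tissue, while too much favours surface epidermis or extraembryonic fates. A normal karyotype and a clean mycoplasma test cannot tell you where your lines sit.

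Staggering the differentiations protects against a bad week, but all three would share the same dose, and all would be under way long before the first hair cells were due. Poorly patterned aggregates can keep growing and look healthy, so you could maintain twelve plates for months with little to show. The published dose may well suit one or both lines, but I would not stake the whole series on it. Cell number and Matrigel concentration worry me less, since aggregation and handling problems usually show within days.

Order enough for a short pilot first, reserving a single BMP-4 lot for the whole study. What should set the width of that pilot, the difference between your lines or the difference between your protein and the authors'? Both are plausible, and it took experiments to suggest which tends to be larger. Healthy lines often manage on the same dose, whereas a change of BMP-4 lot or supplier has been said to push the requirement up to around 20 ng/mL. Support for that number is slight, and not all laboratories agree, so let your own tissue decide. Two extra doses cost little compared with a pilot in which nothing becomes otic.

Run both lines at 0, 0.625, 1.25, 2.5, 5, 10 and 20 ng/mL, keeping everything else unchanged. Carry them to about day 21 and section several aggregates per dose for E-cadherin, SOX2 and SOX10, since vesicle shape alone does not establish otic identity. Adopt the dose that most consistently gives marker-positive vesicles, then run the staggered differentiations and uptake assay as designed, using that same lot.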